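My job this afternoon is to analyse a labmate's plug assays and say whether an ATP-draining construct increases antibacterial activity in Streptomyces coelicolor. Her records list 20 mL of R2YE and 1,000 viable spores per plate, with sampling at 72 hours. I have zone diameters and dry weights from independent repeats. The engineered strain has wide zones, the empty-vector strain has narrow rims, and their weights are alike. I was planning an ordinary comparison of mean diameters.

Could the plating have distorted this? That worry applies to crowded plates, around 10⁵ spores and up, where the control probably starves, starts producing, and can match the engineered strain's zones despite chemical differences. These plates received only 10³. Reports on density are inconsistent between labs, so the control itself is my check, and its narrow rims show that it stayed quiet.

I will compare mean diameters as planned, with a confidence interval based on the independent repeats. Since biomass is alike, I can read the wider zones as increased activity under these conditions. Nothing needs replating.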